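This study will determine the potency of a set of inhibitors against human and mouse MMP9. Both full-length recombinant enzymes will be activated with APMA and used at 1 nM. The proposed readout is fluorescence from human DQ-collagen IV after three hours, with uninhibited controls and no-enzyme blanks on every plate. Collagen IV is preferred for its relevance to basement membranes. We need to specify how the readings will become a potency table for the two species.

The detail that matters is the pairing of 1 nM mouse MMP9 with human DQ-collagen IV. Human enzyme supports titrations under these conditions, but mouse enzyme should be expected to give no usable signal, even when it cleaves gelatin or peptide. Percent inhibition would then have a denominator near zero.

Before any titration, both enzymes will be run at 1 nM on DQ-gelatin and DQ-collagen IV, each at 25 µg/ml, with blanks. Whether more mouse enzyme helps is not established, so we will add a mouse dose that matches or exceeds the initial human gelatin rate.

- If human enzyme cleaves only gelatin, we will check the collagen and reader.
- If mouse enzyme cleaves collagen, we will use that dose.
- If it cleaves only gelatin, we will compare both species on gelatin.
- If it cleaves neither, we will reactivate or replace it.

Potencies will be fitted from 100 × [1 − (inhibited − blank) / (uninhibited − blank)], using only conditions where the uninhibited signal clearly exceeds the blank. If the preliminary plate cannot be run, we will build the table on gelatin.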